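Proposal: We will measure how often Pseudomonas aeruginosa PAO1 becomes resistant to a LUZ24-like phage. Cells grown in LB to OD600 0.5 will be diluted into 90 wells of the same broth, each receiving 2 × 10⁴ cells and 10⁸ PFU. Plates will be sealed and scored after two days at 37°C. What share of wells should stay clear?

Review: Underdosing is the obvious worry, but 5,000 phages per cell is ample. The weak point is counting growth as mutation without establishing that the parent dies. Cells that make little receptor under given conditions can survive with their genes intact.

At a few mutants per 100,000 cells, about half the wells should stay clear. I suspect that few or none will, inflating your estimate. Exponential LB cells can carry about a tenth as much of the receptor, Psl, as minimal-medium cells, which probably lets them escape.

The medium can decide whether these mutants are selectable, though laboratories disagree, so please add a pilot. Compare LB with MOPS minimal medium containing 20 mM acetate, calcium and iron, using 10⁵ CFU/mL for 24 hours, with and without phage at an MOI of 1. Adopt whichever visibly clears, probably acetate, from preculture through to retesting survivors. Allow 36–48 hours for selection in minimal medium.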